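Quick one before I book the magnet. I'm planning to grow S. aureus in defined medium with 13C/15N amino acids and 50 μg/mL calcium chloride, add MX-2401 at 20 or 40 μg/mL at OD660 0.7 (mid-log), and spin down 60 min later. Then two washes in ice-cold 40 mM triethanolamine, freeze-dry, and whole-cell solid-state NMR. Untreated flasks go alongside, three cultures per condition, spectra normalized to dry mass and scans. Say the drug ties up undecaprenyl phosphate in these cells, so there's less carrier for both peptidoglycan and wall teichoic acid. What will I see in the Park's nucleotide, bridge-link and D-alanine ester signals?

Your treated cells may stop growing while the controls carry on, so growth state differs along with carrier supply. Arrest alone is unlikely to mimic the drug, though. S. aureus that stops growing with its wall machinery intact tends to maintain or thicken its wall, whereas carrier starvation depletes wall and backs up precursor.

Dry mass isn't an identical reference either, since losing wall puts more cells in each milligram. But if wall is roughly a quarter of the mass, a 30% loss still reads as about 24%, so the direction survives. D-alanine esters can also hydrolyse in alkaline washes, but brief, ice-cold washes near pH 7 should remove a small, similar fraction from both samples.

Expect Park's nucleotide to rise, because MraY lacks its lipid acceptor. That will show as more D-Ala-D-Ala stems and more free lysine side-chain amine near 30–35 ppm in the 15N spectrum. The glycyl-lysine bridge-link signal should fall, since bridges are added on the lipid carrier and Park's nucleotide has none. The D-alanine ester signal should fall too, as less wall teichoic acid is made. Both decreases will be partial, because pre-existing labelled wall remains and lipoteichoic acid also carries esters. Changes at 40 μg/mL should match or exceed those at 20.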